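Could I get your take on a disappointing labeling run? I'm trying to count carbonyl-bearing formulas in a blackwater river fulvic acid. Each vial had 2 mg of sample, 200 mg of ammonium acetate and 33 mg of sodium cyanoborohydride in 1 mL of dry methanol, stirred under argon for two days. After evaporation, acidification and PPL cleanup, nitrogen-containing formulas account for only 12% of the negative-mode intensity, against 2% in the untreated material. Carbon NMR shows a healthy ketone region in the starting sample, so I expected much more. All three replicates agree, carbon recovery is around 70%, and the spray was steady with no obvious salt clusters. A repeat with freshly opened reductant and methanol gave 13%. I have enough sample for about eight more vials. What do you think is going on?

My best bet is too much reagent. Assuming 40% oxygen, you have about 50 equivalents of ammonium and 10 of reductant per sample oxygen. Labeling can peak near a fifth of that and then fall, for unclear reasons, even with good recovery. The fresh repeat argues against degraded chemicals.

Run two vials with 40 mg of ammonium acetate and 7 mg of cyanoborohydride. The optimum may vary by material, so add one at half that dose and one at double. Choose the dose where nitrogen signal and, if measurable, bulk N/C peak. Stirring for a week can raise conversion but costs carbon recovery.

Negative mode may also underreport your products, since zwitterions compete poorly with acids for signal. Run your existing eluates and untreated material in positive mode. A large bulk nitrogen gain would point to detection bias, provided residual ammonium has been washed out.

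If nitrogen stays low, aryl and hindered ketones may be forming imines slowly or being reduced to alcohols. Try two vials at 50 °C, allowing a few hours before adding reductant. Skip sieves, which can cost recovery for little gain. Include acetophenone in a separate vial as a check.

Protonated amines also retain poorly on PPL at pH 2 and could be in your missing 30%. Pass the acidic flow-through of one reaction over a mixed-mode cation exchanger and elute with methanolic ammonia, working in the hood because of cyanide.

If nothing helps, use two vials for sodium borodeuteride reduction, which marks ketones and aldehydes with little change in ionization. Either way, count parent and product pairs rather than intensity share, and report the number as a minimum.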